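The contents of a compartment are what came in minus what was lost, so they cannot report delivery alone.

Fast loss can hide activity. A metabolite responsible for a drug's effect may decline inside treated cells, possibly because they secrete it, and be overlooked by anyone ranking only the increases.

Slow loss can exaggerate it. In uridine uptake assays, a transporter blocker can inflate the control cells' reading, perhaps by shutting in uridine, including their own, that would otherwise leave.

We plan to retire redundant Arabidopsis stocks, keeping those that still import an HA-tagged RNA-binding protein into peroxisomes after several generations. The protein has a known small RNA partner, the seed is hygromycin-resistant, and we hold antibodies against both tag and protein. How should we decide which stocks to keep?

This decision concerns entry, whereas either antibody sees only material that has persisted. The fusion resembles the vanishing metabolite more than the trapped uridine, so blots could condemn good seed. On limited evidence, such fusions can deliver cargo efficiently and abound in extract while barely registering in peroxisomes with either antibody. They may be degraded or exported.

1. Grow each stock beside a matched line lacking the targeting signal.
2. Purify peroxisomes in parallel from about 20 grams of never-frozen leaves per sample, recovering RNA and protein.
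3. Confirm partner RNA in both total extracts and comparable hydroxypyruvate reductase recovery.
4. Load more peroxisomal protein for the fusion than for this marker, and record both amounts.
5. Keep stocks showing reproducible, signal-dependent RNA accumulation, even with a faint band. If neither RNA nor fusion appears, record import as unproven.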